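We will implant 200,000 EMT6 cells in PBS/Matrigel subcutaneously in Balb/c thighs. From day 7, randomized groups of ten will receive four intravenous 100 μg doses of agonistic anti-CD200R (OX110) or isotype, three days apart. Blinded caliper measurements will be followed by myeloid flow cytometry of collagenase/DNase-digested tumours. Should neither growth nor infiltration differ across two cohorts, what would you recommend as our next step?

Before accepting a negative result, I ask whether the antibody would have reached the cells. A 100 µg dose is roughly 5 mg/kg, giving an initial plasma concentration of several hundred nanomolar. Even if tumour fluid reached only a few percent of that, it should be enough for substantial binding by a good antibody. Tumours at day 7 are small and developing leaky vessels, dosing is repeated, and incoming monocytes meet the antibody in the blood. Penetration may be uneven, but it would have to fail almost completely to hide a strong effect, which seems unlikely.

I also wonder about clearance, because OX110 is a rat antibody and the mice can respond to it. That usually takes a week or more, so it could shorten exposure after the last dose or two. The earlier doses should still cover a substantial period of growth, and I would expect a strong effect to show as at least a temporary separation of the curves.

Finally, the receptor might already be well stimulated by endogenous CD200, leaving little for an agonist to add. That is plausible, but it would explain why the treatment is ineffective without making the result misleading. It only prevents me from concluding that CD200R plays no part in these tumours.

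With neither growth nor myeloid infiltration changing in two cohorts, I would accept that this OX110 regimen has no appreciable effect on those outcomes in established subcutaneous EMT6 tumours. My recommendation is to report the result with its confidence intervals and stop pursuing this monotherapy in this model, without a third cohort or a switch to intratumoral dosing. If spare tissue is available, anti-rat IgG staining of tumour myeloid cells would cheaply document delivery. I would commit more animals only to a distinct hypothesis, such as whether blocking the pathway changes growth.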